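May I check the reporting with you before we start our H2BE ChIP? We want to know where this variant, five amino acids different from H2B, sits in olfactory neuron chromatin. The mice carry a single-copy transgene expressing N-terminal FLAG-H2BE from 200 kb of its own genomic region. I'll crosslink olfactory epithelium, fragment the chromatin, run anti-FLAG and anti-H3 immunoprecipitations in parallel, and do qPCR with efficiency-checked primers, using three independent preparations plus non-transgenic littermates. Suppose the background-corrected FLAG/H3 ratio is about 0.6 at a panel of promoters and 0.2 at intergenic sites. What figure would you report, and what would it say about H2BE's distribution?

Let's start with what each division buys us. Dividing FLAG by H3 adjusts for nucleosome occupancy and chromatin recovery at each site. The antibodies have different efficiencies, so 0.6 doesn't mean that 60% of nucleosomes contain H2BE. When we divide the promoter ratio by the intergenic ratio, however, that unknown factor largely cancels, leaving 0.6/0.2, or 3.

Could the tag keep the histone out of nucleosomes? FLAG is short and sits on the flexible N-terminal tail, away from the histone fold that drives assembly, and H2B generally tolerates much larger tags. A single copy in its own genomic region also makes a large excess of free protein unlikely. Poor incorporation would mainly lower our recovery everywhere. To manufacture this pattern, free protein would have to crosslink preferentially at promoters and supply about two thirds of their signal, and nothing here suggests that.

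We might also wonder whether open promoters are simply sticky in immunoprecipitations. Our non-transgenic littermates measure that background at the same sites, and the difference remains after correction.

So we report about threefold enrichment of FLAG-H2BE at the tested promoters over the intergenic sites, normalised to H3. We calculate the fold difference within each of the three preparations, give the geometric mean with an interval derived on the log scale, and show the underlying 0.6 and 0.2. It indicates that H2BE is preferentially incorporated at these promoters, with lower levels at the intergenic sites, averaged over the sampled tissue.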